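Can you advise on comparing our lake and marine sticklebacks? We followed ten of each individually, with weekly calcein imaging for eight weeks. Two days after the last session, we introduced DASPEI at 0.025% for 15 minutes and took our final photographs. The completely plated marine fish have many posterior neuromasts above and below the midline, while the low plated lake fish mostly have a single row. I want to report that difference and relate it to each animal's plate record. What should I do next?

With fish stained this often, the thing to establish is which dye was repeated. Sparse neuromast labelling can be misleading after multiple DASPEI baths. That caution rests on little evidence and findings vary between labs, so test it against stage-matched, newly stained siblings should you ever plan serial baths. Your animals first met DASPEI at the final session, and eight weeks of calcein is within its usual working span. You can analyse the photographs as intended.

For each posterior segment, record any calcification and the week it first showed. Then classify its neuromasts as absent, restricted to the midline or extending off it, judging position from the plate ridge or flanking neuromasts.

For each fish, divide the segments with off-midline neuromasts by the segments scored. Compare these proportions between populations, with the fish as your replicate, and also break them down by plate presence.

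A single posterior row is typical of low plated fish, so your reading is reasonable. Report it as an endpoint association, since these images neither date the neuromasts nor show that plates caused their arrangement.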